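A little salt carried into a urea gel sample can let an intact, guanine-rich DNA strand fold up and run as fast as a shorter one. Researchers selecting self-cleaving DNA collect whatever reaches the position of the cut product, so they can end up enriching strands that never cleave.

Something similar happens when aggregated synuclein protein is spun through a sucrose gradient. Mature fibrils sink to the bottom, but so can dense, non-fibrous clusters. Calling the whole layer fibrils exaggerates their amount.

In both cases, position is accepted as identity, although two different things can arrive at one position. The expected one receives the credit for both. Consider a worked case.

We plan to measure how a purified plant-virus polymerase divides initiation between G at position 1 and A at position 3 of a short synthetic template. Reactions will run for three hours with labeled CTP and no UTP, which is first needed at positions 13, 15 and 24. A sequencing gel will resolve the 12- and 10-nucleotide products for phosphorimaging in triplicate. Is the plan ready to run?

The 12-nucleotide band corresponds to the gradient's bottom layer, so ask what else could arrive there. Misincorporation or a trace of UTP can carry polymerase past position 13. An RNA started at 3 then stops at 15, and 15 − 3 equals 13 − 1. Downstream RNA would be scored as upstream RNA, perhaps establishing a start that is never used.

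The plan therefore needs an addition. Because the stop can leak, the longer band sets only a ceiling on upstream initiation. Heating, which unfolds the deceptive DNA, cannot help, since these RNAs really are equally long. They must be distinguished by their 5′ ends.

Run separate reactions with γ-32P ATP and γ-32P GTP as the only labels, without phosphatase treatment, and include an inactive-enzyme control. ATP label in the longer band demonstrates read-through, whereas GTP label there still allows a mixture. Until the read-through is measured and subtracted, report the upstream share as lying between zero and its apparent value.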